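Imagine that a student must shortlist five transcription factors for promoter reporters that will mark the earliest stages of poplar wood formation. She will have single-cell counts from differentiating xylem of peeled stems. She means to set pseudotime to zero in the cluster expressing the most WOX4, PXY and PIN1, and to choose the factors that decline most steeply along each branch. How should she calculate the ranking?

Each cell is measured once, so pseudotime t is simply distance from a chosen root. On a branch of length L, fit a factor's expression as x = a + bt. Rooting at the opposite end gives t′ = L − t, and hence x = (a + bL) − bt′. The fit is equally good, but the slope changes sign.

Fit therefore cannot validate her root. Her starting cluster may be ray parenchyma, in which case her "earliest" factors could be ray genes. With sparse evidence and conflicting results between labs, she should test this herself.

The test needs features that distinguish the two ends: photosynthesis genes for rays and meristem-initiation genes for origins. She should average the standardized expression of each set per cluster and, if practical, also correlate cells with whole transcriptomes of microdissected rays, vessels and fibers. Photosynthesis alone disqualifies her root. High meristem expression with little photosynthesis keeps it as a candidate, while ambiguity means subclustering and awaiting references with cambium. Once a branch has a supported origin, she should rank its factors by most negative b.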